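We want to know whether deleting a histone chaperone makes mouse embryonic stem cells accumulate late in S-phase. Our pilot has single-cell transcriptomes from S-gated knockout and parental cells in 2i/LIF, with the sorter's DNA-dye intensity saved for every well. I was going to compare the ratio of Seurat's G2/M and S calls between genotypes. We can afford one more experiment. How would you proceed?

That ratio would probably ignore most of your cells. In such cultures, over half of true S-phase cells can score negatively for both default signatures and become G1 by default. The remaining S and G2/M calls mostly sample the two ends of S. For the pilot, compare recorded DNA intensities, scaled to each genotype's G1 peak.

Spend the next experiment on DNA and RNA from the same cells, sampling the S gate randomly and adding G1 controls. Capture chromatin on carboxylic acid beads and sequence RNA from the supernatant. Obtain about four million DNA reads per cell, bin at 40–80 kb, normalize to G1 and call replication with a two-state hidden Markov model. Compute the percentage of bins replicated, omitting X, abnormal chromosomes and blacklisted regions. Compare genotypes over 10–90%, using replicate cultures.

If you later need RNA-only staging, derive markers by fitting log expression against that percentage with generalized additive models, since borrowed markers transfer poorly. How the knockout affects default labels is unknown, so check them against DNA in each genotype.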